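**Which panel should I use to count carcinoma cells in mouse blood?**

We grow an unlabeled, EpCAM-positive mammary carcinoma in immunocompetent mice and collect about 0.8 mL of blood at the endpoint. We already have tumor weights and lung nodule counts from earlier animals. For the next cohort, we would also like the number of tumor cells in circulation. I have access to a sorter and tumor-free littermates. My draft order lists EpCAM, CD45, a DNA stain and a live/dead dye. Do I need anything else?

**Best answer**

A cytometer's signal comes from whatever protein sits on a cell, whichever cell made it. Tumor cells can take up CD45 from leukocyte vesicles within hours, and some human circulating tumor cells stain positive for it. If that happens in your mice, a CD45-negative gate will undercount. Human frequencies vary widely and may not apply, so measure the fraction yourself.

Order a lineage cocktail and keep CD45 on a different fluorochrome. The human mix is CD3, CD14, CD16, CD19, CD20 and CD56. You will need to validate a mouse version covering T, B, NK and myeloid cells, using, for example, NKp46 in place of CD56.

Stain the blood fresh and take live, nucleated, EpCAM-positive singlets, including small ones. Keep all lineage-negative cells, recording CD45-positive and CD45-negative numbers separately. Sort the lineage-positive ones into another tube, because genuine tumor cells may have CD3, CD14 or CD16 as well. Inspect every double-positive group microscopically for doublets and leukocytes, and confirm by copy number if you can.

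Add both lineage-negative counts to the verified lineage-positive count, then divide by blood volume. Equal volumes from your littermates will give each subset's background.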